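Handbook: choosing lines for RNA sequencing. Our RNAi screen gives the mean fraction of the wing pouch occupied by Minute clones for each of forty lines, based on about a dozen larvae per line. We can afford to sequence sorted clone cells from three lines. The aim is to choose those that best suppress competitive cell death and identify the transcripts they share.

1. Treat the current ranking as provisional unless sex was recorded. Males have much lower Minute coverage than females, so small samples that happen to be female-rich rise to the top. Sequencing those lines could spend the budget on inactive knockdowns.
2. Retest using larvae of one sex, identified before dissection. Include middling lines, because a male-rich sample can conceal a real suppressor. Autosomal FLP does not remove the gap.
3. Put controls of that sex in every heat shock. Calculate loser area over pouch area and subtract the batch's control mean, since coverage drifts between batches.
4. Count apoptotic losers as a fraction of all losers within 8 µm of winners, imaging down to the basal surface. Score clone centres separately. Border death has no detectable sex difference and directly addresses the project's aim.
5. Select the three lines by reproducible reductions in border death, with coverage as supporting evidence. Greater coverage alone may reflect growth, while blocking apoptosis need not enlarge clones.
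6. Collect sequencing samples and their controls from the same sex, so that sex-biased transcripts do not appear as a shared signature.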